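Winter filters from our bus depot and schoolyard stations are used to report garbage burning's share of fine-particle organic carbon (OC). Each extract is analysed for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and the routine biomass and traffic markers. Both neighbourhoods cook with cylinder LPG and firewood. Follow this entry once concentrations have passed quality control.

1. Include LPG, or a natural gas surrogate, in the base mass balance. Despite its tiny OC contribution, its PAHs can otherwise be assigned to garbage, and triphenylbenzene will not prevent this.
2. Refit with only that profile deleted, comparing every source. Garbage can rise by roughly half, but evidence is sparse, so record your own shift.
3. Report the run containing LPG, with the sensitivity. Similar R² and χ² or less unapportioned OC cannot justify deletion, since both can accompany an inflated garbage estimate.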